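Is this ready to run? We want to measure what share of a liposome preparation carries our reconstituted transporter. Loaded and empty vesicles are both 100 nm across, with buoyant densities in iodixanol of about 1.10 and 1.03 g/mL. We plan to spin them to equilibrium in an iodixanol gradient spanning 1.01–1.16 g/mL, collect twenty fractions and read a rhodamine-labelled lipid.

Iodixanol's ultraviolet absorbance often worries people, but you are reading visible fluorescence.

With any density separation, I ask whether it wastes a more useful difference in size. Mitochondria and peroxisomes, for example, can run close together in 8–18% iodixanol, while finely stepped pelleting after gentle lysis gives them distinct profiles, probably because larger particles sediment much faster. That varies among laboratories, so anyone mapping those organelles should check markers for both.

For the same thing to happen to you, there would have to be a size difference to exploit, and your vesicles have equal diameters. What distinguishes them is density, and both values lie well apart inside your gradient. Run it as written, and divide the fluorescence in the denser band by the total in both.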